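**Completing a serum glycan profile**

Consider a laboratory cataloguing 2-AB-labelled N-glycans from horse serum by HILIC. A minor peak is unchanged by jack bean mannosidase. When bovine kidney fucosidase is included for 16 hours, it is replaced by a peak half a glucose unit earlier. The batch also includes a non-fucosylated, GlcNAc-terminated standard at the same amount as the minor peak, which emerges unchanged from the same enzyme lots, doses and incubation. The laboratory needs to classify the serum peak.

An exoglycosidase assignment is sound when the named enzyme is responsible for the change. With kidney fucosidase this sometimes fails, because preparations can hold up to about 0.2% β-N-acetylglucosaminidase. During long digests, that impurity is thought to expose GlcNAc-capped arms to mannosidase, removing small peaks that have no fucose. An untested lot therefore calls for a separate glucosaminidase digest and mass analysis before such a loss is interpreted.

Here the standard has already answered the question. It offered terminal GlcNAc to the same enzymes, at the same substrate level and for the same time, and lost none. The side activity is too low to explain the result, so the ordinary interpretation applies.

Pair the original peak with its product and confirm that their areas agree. Assign it as fucosylated, noting that the half-unit shift is consistent with one core fucose. The product resists further trimming because its arms are still capped. Finally, divide the peak's undigested area by the total undigested glycan area and include that share in the fucosylated fraction.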